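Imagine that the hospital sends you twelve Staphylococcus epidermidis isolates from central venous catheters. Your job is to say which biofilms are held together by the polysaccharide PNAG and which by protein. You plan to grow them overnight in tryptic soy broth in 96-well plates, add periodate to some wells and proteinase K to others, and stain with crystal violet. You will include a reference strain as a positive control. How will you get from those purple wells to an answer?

You will be tempted to say that anything which survives periodate and comes off with protease is protein-only. But some biofilms that need PNAG sit through periodate treatment, including heavy producers. And the same biofilm can need protein too. Your positive control won't warn you, because it can wash away while the isolate beside it stays put.

So the thing to remember today is to add dispersin B, an enzyme that cuts PNAG. Wash your biofilms and give replicate wells 200 µl at 20 µg/ml in Tris, for 30 minutes at 30°C. Give a second set proteinase K, 100 µg/ml in 20 mM Tris and 100 mM NaCl at pH 7.5, for two hours at 37°C.

Will periodate fail in your hands? Labs get different results, nobody knows why, and some never see resistance. You find out by giving a third set 10 mM sodium metaperiodate in water for two hours at 37°C. Match every treatment with wells that get only its buffer or water. Include ATCC 35984, which depends on PNAG, and a biofilm known not to.

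Now rinse and stain. Make sure the reagent-free wells are well above background, and count only losses bigger than the scatter among replicates.

If dispersin B removes biofilm, you have PNAG dependence. If proteinase K does too, even partly, you have a mixed matrix. Then look at periodate. Where both it and dispersin B work, you can keep using periodate for that strain under those conditions. Where periodate works and dispersin B doesn't, don't claim PNAG, since periodate attacks other sugars. Where neither works, leave the PNAG question open. And where dispersin B works but periodate doesn't, periodate is missing the dependence, so type that isolate with the enzyme from then on.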